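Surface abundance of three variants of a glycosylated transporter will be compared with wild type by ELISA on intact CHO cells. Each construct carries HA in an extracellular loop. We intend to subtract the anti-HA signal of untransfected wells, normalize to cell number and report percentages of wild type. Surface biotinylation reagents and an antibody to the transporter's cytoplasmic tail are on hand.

We will first measure every construct independently of HA by biotinylating intact cells, capturing the labeled proteins and blotting with the tail antibody, alongside untransfected controls.

On denaturing blots from HEK293-derived cells, Roche anti-HA misses the dominant, mature form of an M3 receptor variant with extracellular HA and CLIP tags. It remains an open question whether ELISAs or transporters are affected, but similar blindness would understate surface delivery. We will retain the ELISA if both readouts give matching relative levels, and otherwise report the biotinylation measurements.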